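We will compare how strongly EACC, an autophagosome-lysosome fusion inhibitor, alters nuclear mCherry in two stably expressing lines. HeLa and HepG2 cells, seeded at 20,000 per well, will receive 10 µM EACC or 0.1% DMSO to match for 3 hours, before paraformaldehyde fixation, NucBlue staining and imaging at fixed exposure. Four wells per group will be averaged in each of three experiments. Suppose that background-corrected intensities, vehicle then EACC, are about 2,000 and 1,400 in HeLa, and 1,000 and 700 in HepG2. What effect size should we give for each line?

Let's put the two changes side by side. HeLa loses 600 units from 2,000, and HepG2 loses 300 from 1,000. The absolute drop is twice as large in HeLa, but so is the starting signal. Separate stable lines can easily differ twofold in reporter expression, so we should compare each with its own vehicle. That gives 0.70 in both.

Could DMSO be moving the baseline? At 0.1% it is roughly 14 mM, but this is a generally well-tolerated dose over three hours, and both arms receive it. A shared proportional effect cancels in the ratio. To mislead us, the solvent would need a substantial interaction with EACC, which is unlikely at this dose.

Next we check whether the measurement is compressing the differences. Background is already subtracted, and fixed exposure keeps the scale constant. Provided the brightest nuclei are not clipped, fluorescence should be close to linear. HeLa gives the same ratio at twice the brightness, which offers no hint of saturation.

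Finally, we can ask whether the change is plausible in three hours. Losing 30% through turnover alone would require a half-life of roughly six hours even if synthesis stopped completely, whereas mCherry usually lasts a day or so. Redistribution between nucleus and cytoplasm can happen within minutes to hours, so there is time for that. This limits what we can say about mechanism, and we should not call the drop degradation, but it leaves the measured effect intact.

We should report a 30% reduction in nuclear mCherry intensity in each line, equivalent to a treated-to-vehicle ratio of 0.70 or a log2 fold change of about −0.51. We calculate the ratio within each experiment and use the three log ratios for the confidence interval. The estimated proportional effect is the same in HeLa and HepG2, so the larger raw drop does not show that HeLa is more sensitive.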